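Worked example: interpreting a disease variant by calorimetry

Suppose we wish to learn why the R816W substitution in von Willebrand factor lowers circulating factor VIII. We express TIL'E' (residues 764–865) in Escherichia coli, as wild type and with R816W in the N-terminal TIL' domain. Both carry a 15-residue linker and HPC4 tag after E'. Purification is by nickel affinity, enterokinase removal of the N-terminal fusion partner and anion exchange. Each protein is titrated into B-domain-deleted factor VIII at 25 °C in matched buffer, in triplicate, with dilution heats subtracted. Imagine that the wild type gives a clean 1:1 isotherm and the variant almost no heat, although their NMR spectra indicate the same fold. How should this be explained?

A calorimetrist would notice that the instrument measures heat, so a flat trace can mean either very weak binding or binding with an enthalpy change near zero. Could R816W still bind normally, but silently?

For that to happen, one substitution would have to cancel almost all the binding enthalpy at 25 °C and supply a matching entropy gain that preserved the affinity. This is possible in principle, but it would be a considerable coincidence and would leave the patients' low factor VIII unexplained. Loss of binding accounts for both observations. It also makes chemical sense, because TIL' presents a positively charged surface to the acidic, sulfated a3 region of factor VIII, and the substitution replaces a positive arginine with a bulky, neutral tryptophan.

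The comparison is otherwise well matched. The linker and tag are common to both proteins and lie after E', and the clean wild-type isotherm shows that this construct and the factor VIII are competent to bind. The similar NMR spectra exclude gross misfolding of the variant.

We conclude that R816W greatly weakens factor VIII binding through a local change at the binding surface, leaving the affinity too low to measure at these concentrations. In plasma, factor VIII depends on von Willebrand factor for protection from rapid clearance. Without that association, its half-life and circulating level fall, which is the defect in type 2N von Willebrand disease.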